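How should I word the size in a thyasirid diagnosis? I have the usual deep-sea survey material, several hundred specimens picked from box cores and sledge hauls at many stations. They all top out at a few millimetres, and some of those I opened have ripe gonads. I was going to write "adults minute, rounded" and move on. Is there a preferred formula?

Best answer: Your material cannot establish that yet. Bivalves can grow and change shape after maturing, and your gear could miss bigger individuals at every station, since sledges skim and cores are small. Look through deep-digging trawls that recovered lots of mud, including old regional collections. If they show the same ceiling, "minute" is much safer. Otherwise, give the largest observed length and the ripe length separately, adding that full-grown size and form are unconfirmed. This caution rests on only a few field observations, so your species may really be tiny.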